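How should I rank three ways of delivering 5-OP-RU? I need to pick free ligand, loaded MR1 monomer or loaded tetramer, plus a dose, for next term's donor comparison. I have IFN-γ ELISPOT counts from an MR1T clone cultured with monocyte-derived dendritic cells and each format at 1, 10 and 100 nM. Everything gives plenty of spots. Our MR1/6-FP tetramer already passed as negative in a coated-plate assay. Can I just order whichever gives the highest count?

Not yet. First establish which doses give a ligand-specific response. MR1/6-FP that does nothing on a coated plate can activate a clone when dendritic cells receive a lot of it. Coated plates test direct recognition, whereas dendritic cells take up the reagent and can move its cargo onto their own MR1. Assuming a flat control could make your biggest counts look more specific than they are.

Repeat the titration from about 0.01 pM to your top dose, pairing each protein reagent with its 6-FP version at every concentration, with dendritic cells included. Expect the agonist tetramer's EC50 at roughly 1 pM or below, so your present doses are probably saturating. Cell lines need several hundredfold more.

Use dendritic cells plus clone without reagent as background. Draw 6-FP as its own curve and look for a rise at the top. Your working dose should give a clear, unsaturated 5-OP-RU response while 6-FP remains at background.

For the ranking, express doses per ligand, multiplying tetramer concentration by four, assuming full occupancy. Fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h is the slope, and compare EC50 values by an extra sum-of-squares F-test. Expect monomer to be around four times as potent as tetramer and twenty times as potent as free ligand. If a control never plateaus, just report where it leaves background.

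Follow up any rise with plate-bound reagent, wells without dendritic cells, and anti-MR1 versus isotype. Block across doses, since saturation can hide even a thirtyfold shift. To confirm 5-OP-RU transfer, check that the response vanishes with MR1-knockout presenting cells and returns with wild-type MR1, but not with a mutant unable to present it.

That check won't show that 6-FP is an agonist. The upturn is unexplained and known from only one clone, so measure its onset and size with yours.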